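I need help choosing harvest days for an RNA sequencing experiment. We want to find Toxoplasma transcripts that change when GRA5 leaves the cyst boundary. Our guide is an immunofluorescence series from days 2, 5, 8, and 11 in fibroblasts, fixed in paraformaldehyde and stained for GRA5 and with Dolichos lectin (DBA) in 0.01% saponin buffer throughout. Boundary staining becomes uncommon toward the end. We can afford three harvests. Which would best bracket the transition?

Confirm that the transition exists before paying to sequence it. Continuous saponin strips GRA5 more readily from mature cysts, so your series may be timing a change in detergent sensitivity.

Repeat each age on parallel coverslips, fixing for 10 minutes in 4% paraformaldehyde and quenching with 0.1 M glycine. Expose one to 0.01% saponin for only 10 minutes, then wash, block, and stain without detergent. Because this leaves walls at days 1 to 3 unstained by DBA, prepare two companions, one with 0.01% saponin and one with 0.2% Triton X-100. Keep those detergents present through a 30-minute room-temperature block and all staining. Triton also serves as your extraction control.

Locate cysts by transmitted light, verify them with a bradyzoite marker, and calculate the fraction with boundary GRA5 for each age and treatment.

If pulsed cysts keep their rims, you have no evidence of a departure to bracket, and should choose another maturation landmark. If the decline persists after pulsing, harvest before, during, and after it, using the pulsed series for timing.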